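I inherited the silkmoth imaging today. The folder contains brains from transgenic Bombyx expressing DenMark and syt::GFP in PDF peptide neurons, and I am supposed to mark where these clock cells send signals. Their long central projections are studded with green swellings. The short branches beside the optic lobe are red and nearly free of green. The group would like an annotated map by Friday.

I can't exclude output from those short branches yet. If syt::GFP mostly accompanies dense-core vesicles, the green swellings tell me where PDF is stored without proving that I could see clear-vesicle synapses. I'll request nsyb::GFP animals and compare both reporters with anti-PDF. Punctate nsyb::GFP on red, peptide-free branches would suggest mixed input and output, which I'd confirm by finding clear-vesicle synapses in serial immunogold sections. The bias is inferred from one fly cell class, so this also checks whether moths share it. Friday's map will say "output unresolved" there.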